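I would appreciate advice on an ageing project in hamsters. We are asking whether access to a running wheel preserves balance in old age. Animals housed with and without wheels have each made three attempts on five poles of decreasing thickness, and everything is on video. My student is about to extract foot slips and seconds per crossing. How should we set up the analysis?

The standard analysis averages slips and seconds, but it assumes that all animals cross in the same way. A hamster with poor balance might crawl at nearly walking speed, and clinging could even reduce its slips. You could then miss a real benefit of exercise.

Have your student, blind to housing, first enter a category for every attempt. An animal walks if it steps along the top with its underside clear, crawls if it drags its underside or grips the sides, and fails if it falls, jumps or must be caught.

Calculate walking success as walks/(walks + crawls + failures). On each pole, compare the proportion of hamsters that mostly walked using Fisher's exact test, with a cutoff of 0.05/5 = 0.01. Examine all five, since groups may separate only on medium poles or only on the finest. Then summarise seconds and slips by category.

Wheels can change weight and strength, so check both and confirm with another gait task. I am extrapolating from mice, where findings conflict, so compare crawling and walking times pole by pole in your hamsters.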